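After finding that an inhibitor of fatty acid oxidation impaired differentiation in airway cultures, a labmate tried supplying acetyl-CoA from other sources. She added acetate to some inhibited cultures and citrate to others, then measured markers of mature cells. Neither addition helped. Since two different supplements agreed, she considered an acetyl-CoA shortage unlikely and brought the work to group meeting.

The agreement offers little reassurance, because both supplements can cause the defect they were meant to correct. Either can block airway differentiation at 5 mM despite pH adjustment, conceivably by feeding back on fatty acid oxidation. Successful delivery of acetyl-CoA could thus go unnoticed.

Before any metabolite work, she should run vehicle (V), inhibitor (I), supplement alone (S), and both (B) in at least three independent cultures with matched pH and sodium. On mean log expression, rescue is (B − I)/(V − I), but it can reach only about (S − I)/(V − I). A ceiling near zero means the test cannot answer her question, and she should seek a lower, harmless dose.

She should also try producing the defect by inhibiting SLC25A1 and, separately, ATP citrate lyase, which supply cytosolic acetyl-CoA. Treatment should start with differentiation, with scoring around day 10. This can lower ciliation, but findings differ among laboratories and need checking locally. If nothing changes, she should verify reduced histone acetylation and try knockdown or BMS-303141 before believing it.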